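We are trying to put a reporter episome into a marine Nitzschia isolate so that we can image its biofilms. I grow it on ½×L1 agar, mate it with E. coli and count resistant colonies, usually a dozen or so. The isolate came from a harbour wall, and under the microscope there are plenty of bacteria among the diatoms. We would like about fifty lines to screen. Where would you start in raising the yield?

I would start with the agar on which you raise the recipients. In Phaeodactylum tricornutum, including 5% LB before conjugation gives around twice the cells and, cell for cell, around twice the exconjugants. Purely mineral plates can therefore cost colonies even when the lawn looks healthy. That benefit survives a light bacterial load, but your load is heavy and your species is different, so you need to test it.

1. Reduce the bacteria with antibiotics your isolate tolerates, then wash the drugs away. Aim for sparse bacteria, since you need not reach an axenic culture to try this.
2. Divide the culture between plain ½×L1 agar and the same agar containing 50 mL LB per litre, with replicate plates.
3. After four days, count each harvest and inspect it for overgrowth.
4. Bring the suspensions to identical diatom densities, so that better growth cannot be mistaken for better conjugation.
5. Use one donor batch and identical mating, recovery and selection conditions, including controls without donor.

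Adopt LB if it improves your colony yield while the bacteria stay in check.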